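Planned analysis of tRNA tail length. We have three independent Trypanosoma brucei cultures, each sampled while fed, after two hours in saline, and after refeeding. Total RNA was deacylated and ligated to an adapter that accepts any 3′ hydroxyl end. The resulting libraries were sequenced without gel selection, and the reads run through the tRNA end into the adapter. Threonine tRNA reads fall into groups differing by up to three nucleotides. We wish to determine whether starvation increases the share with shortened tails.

We will treat reads that stop earlier as molecules with shorter tails. Apparent size can mislead when it is inferred from electrophoresis: on 8% polyacrylamide with 7 M urea, this tRNA runs more slowly without CCA than with it. Our measurement involves no band positions. Each read shows the terminal bases directly, so the standard counting analysis applies.

1. Remove the adapter, retaining only reads in which its junction with the RNA is clearly identified. Do not apply further 3′ quality trimming, which could imitate tail loss.
2. Build a reference of mature tRNAs and append CCA to each, because the tail is not encoded in the genome.
3. Align the reads, allowing for mismatches at modified nucleosides. Pool threonine tRNA genes that the reads cannot distinguish.
4. Set aside reads with trailers and those that end within the tRNA body. Require reads to extend into the 5′ half, so that 3′ halves are excluded, and record how many this filter removes.
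5. Classify the remaining reads as having a complete tail, a partial tail lacking one or two nucleotides, or no tail.
6. For each library, calculate the shortened share as (partial + missing) / (complete + partial + missing). Report the partial and missing classes separately as well.
7. Subtract the fed value from the starved value within each culture, and do the same for the refed value. Show all three cultures and the mean differences, treating the culture as the unit of replication.

A consistent rise on starvation, followed by a fall on refeeding, will be read as reversible loss of complete tails from the pool. Because ligation and reverse transcription favor some molecules over others, we will describe the values as shares of reads and compare only libraries prepared in the same way.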